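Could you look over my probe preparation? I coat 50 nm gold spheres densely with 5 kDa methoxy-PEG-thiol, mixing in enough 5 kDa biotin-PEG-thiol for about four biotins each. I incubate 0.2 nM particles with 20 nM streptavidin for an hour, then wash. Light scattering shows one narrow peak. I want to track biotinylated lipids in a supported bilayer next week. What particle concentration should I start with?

Both of your PEGs are 5 kDa, so the few biotins are probably buried among neighbouring chains. That can slow association from 10⁷ to roughly 10²–10³ M⁻¹s⁻¹. Occupancy follows f = 1 − exp(−kCt), so 20 nM for 3,600 seconds fills only about 1–7% of sites. Most probes would be empty despite your hundredfold excess, with the same narrow peak.

Remake them with a 3 kDa background, keeping the 5 kDa tether. Add particles slowly to stirred streptavidin at 20, 200 and 2,000 nM. After an hour, wash, match particle concentrations and count initial landings on a biotin surface. Subtract a blocked control and stay well below the transport limit.

If the rates plateau, use that plateau as your reference. Mean loading is about m = 4 × (rate/reference rate), and the empty fraction is exp(−m). This assumes that capture scales with protein count. The slow constant rests on limited evidence, so test your existing batch alongside. Choose a tracking dilution once you have active probes.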